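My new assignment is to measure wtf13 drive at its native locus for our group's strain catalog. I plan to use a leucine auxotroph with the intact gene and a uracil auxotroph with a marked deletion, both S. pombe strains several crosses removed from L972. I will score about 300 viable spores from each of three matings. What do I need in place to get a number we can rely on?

I should sequence the closest antidote-only paralogs in both parents before mating them, and delete wtf18-2 if it turns up. That allele arose spontaneously in ordinary strain building, and some stocks regarded as isogenic have it. Unlike reference wtf18, it saves the spores that receive it from wtf13. My three matings would share the same parents, so they could agree perfectly and all mislead me.

The possible error is large. I expect wtf13 in close to nine tenths of survivors without the allele, around three quarters if just my intact parent has it, and around half if both do.

First I will list the antidote-only paralogs in order of protein similarity to the wtf13 poison, keeping imperfect matches like wtf18. Next I will prepare DNA from the isolates going onto the mating plate, amplify the target and top candidates with primers in unique flanking sequence, and get Sanger coverage from end to end.

Then I will align everything against both the reference and wtf13. I am looking for driver-like stretches in the last exon, the count of seven-residue repeats, and the C-terminal residues. In wtf18-2, exon 6 matches the driver's. It probably got that way through gene conversion, but its origin is unproven, so strain histories cannot substitute for reads.

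If both parents have reference alleles, I cross as usual. If either has wtf18-2, I delete it so that both are free of it, which restores drive. An unfamiliar driver-like variant would only be a suspect, and I would remove it from both before judging.

Finally, I will divide the progeny with intact wtf13 by all progeny scored. A value near half would still leave room for a suppressor I had missed. In that case I will integrate wtf13 at ade6 in S. kambucha, with an empty-vector control, before entering any verdict in the catalog.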